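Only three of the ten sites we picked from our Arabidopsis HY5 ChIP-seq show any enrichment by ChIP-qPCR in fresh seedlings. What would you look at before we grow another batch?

I'd first check whether the seven failures are convincing peaks, since three successes suggest the ChIP itself works. View all ten beside the input and in each replicate. Good candidates have a sharp summit near a G-box or related ACGT element. Replace any that are weak, present in input, or in repeats or organelle-like sequence.

Next, check the primers. Amplicons should be about 80 to 150 bp and within roughly 100 bp of the summit. Run a dilution series of leftover input, looking for one melt peak and 90 to 110% efficiency, and redesign any that fail.

Then compare percent input at your sites, a known target such as the CHS promoter, and two negative regions. If only the three tallest peaks validate and CHS is just a few fold above background, the IP is too weak to detect the others. Check vacuum infiltration, shearing and antibody lot before repeating it.

If strong peaks fail with good primers and a good IP, compare growth conditions with the original experiment. HY5 is degraded in darkness, so match light, seedling age and harvest time, and fix promptly.

When you do sow again, include a hy5 mutant, or untagged plants if you use a tag. That will show which signals really depend on HY5.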